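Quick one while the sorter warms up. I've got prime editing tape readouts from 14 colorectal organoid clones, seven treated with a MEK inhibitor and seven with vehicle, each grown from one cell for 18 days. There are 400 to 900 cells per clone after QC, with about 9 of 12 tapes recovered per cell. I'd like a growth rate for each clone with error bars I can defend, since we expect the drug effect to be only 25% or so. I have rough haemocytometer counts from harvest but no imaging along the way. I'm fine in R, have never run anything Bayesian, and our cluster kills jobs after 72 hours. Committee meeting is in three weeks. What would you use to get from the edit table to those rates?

I'd take the rates from your harvest counts and use the tapes as a check. Each clone began as one cell, so net growth per day is ln(total cells)/18. Even a twofold counting error shifts that by only 0.04, whereas a 25% effect on a 10,000-cell clone is about 0.13.

For error bars, propagate a realistic counting error for each clone. Test the drug with a Welch t-test on the seven versus seven rates, plotting every clone and the 95% interval for the difference.

If you want tape-based estimates too, use SciPhy in BEAST 2:

- Start with one clone per arm and about 150 randomly chosen cells, checking that your version handles missing tapes.
- Use a birth-death sampling prior, with the origin at 18 days. Estimate the sampled fraction, since fixing it can bias growth, and compare with a run fixed at cells analysed over cells harvested. Check exp(18 × rate) against your counts.
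- Let topology and editing rate vary by clone, since the drug could alter editing. Locking a UPGMA topology to save time can inflate growth.
- Run two chains, resuming across the 72-hour limit, and look for agreement and effective sample sizes above 200 in Tracer.

If that pilot isn't working within a week, present the counts alone, or add birth-death fits to UPGMA trees rescaled to 18 days, whose intervals omit tree uncertainty. Either way, call the result net growth, because slower division and increased death are hard to separate.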